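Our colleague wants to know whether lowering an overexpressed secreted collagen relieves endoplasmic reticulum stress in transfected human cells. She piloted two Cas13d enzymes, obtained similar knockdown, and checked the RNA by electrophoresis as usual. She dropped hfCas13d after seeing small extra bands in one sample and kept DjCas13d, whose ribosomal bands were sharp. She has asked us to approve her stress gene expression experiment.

Screening out enzymes that fragment rRNA is customary, but across orthologs it can discard the better one. DjCas13d can preserve ribosomal bands while dysregulating hundreds of genes, and hfCas13d can produce fragments despite doing less damage overall. Her stress measurements could therefore reflect collateral cleavage that she would attribute to collagen loss.

Before approval, she should reinstate hfCas13d and compare both enzymes in a common backbone expressing untargeted mCherry. Each needs three or four replicates with a matched collagen spacer and with a non-targeting spacer, using its own direct repeat. At 48 hours, she should calculate background-subtracted fluorescence with the collagen guide as a fraction of that enzyme's control. At comparable knockdown, the fraction nearest one decides, regardless of bands. The enzyme-by-guide interaction in a two-way ANOVA will show whether the gap exceeds noise, and a shared-tag blot of control wells will show whether excess enzyme could explain it.

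This assay has only narrow validation. Since her conclusion depends on specificity, I would also request triplicate RNA-seq against each enzyme's own control.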